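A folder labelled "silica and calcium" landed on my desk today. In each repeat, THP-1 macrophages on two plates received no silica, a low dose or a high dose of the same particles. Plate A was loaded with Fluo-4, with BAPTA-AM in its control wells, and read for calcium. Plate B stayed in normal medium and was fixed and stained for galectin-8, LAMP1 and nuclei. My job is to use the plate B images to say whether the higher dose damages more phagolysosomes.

Most people would start by counting galectin-8-positive compartments per cell, and here that is the right choice. I would hesitate if the imaged cells had been loaded with a fast calcium chelator. Galectin-8 recruitment can require local Ca²⁺ leakage, so BAPTA-AM can remove the label from membranes that remain damaged. That comparison would call for galectin-3, with galectin-8 reported separately.

However, the BAPTA-AM went only into plate A. The cells I am scoring stayed in normal medium and differ only in how much silica they received. Nothing was added to intercept calcium at a lesion, so I can take advantage of galectin-8's sensitivity to both early and extensive damage.

1. I will confirm that acquisition settings match within each repeat, exclude unfocused fields and hide the dose labels while setting up the analysis.
2. I will outline cells using the nuclei as seeds, then segment LAMP1 and galectin-8. The silica-free wells will guide a background threshold that I apply to every dose in that repeat.
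3. I will inspect overlays to make sure that neighbouring puncta are not merging in heavily loaded cells, which would flatten the dose response.
4. I will define D as galectin-8-positive compartments per cell, keeping cells with none. If compartment numbers differ between doses, I will use the positive fraction of all compartments.
5. For each dose and repeat, I will calculate ΔD = mean D(silica) − mean D(no silica).
6. I will compare high-dose and low-dose ΔD, paired by independent repeat, and plot each pair alongside the mean difference and its confidence interval.

If ΔD is consistently larger at the high dose, I will report more damaged phagolysosomes at that time point. The images already in the folder are enough for this question, so I can begin counting this afternoon.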